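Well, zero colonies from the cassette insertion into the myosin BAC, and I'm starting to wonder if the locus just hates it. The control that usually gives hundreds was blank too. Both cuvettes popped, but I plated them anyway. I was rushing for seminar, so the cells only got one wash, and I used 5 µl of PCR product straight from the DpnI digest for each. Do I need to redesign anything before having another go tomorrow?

No redesign is needed. Both cuvettes arced and the control failed too, so the locus hasn't been tested. Salt from the single wash and unpurified digest is almost certainly responsible.

Tomorrow, column-purify the PCR product, elute in water and use 1 to 2 µl, about 100 to 200 ng. Wash freshly induced cells three times in ice-cold water or 10% glycerol, watching the pellet because it loosens. Use new, chilled, dry cuvettes without bubbles, at 1.8 kV for a 1 mm gap.

Pulse a spare aliquot without DNA first, looking for a time constant near 5 ms. If that pops, wash again. If only the DNA sample pops, desalt it again. Include the control, and suspect the design only if that works while myosin stays blank.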